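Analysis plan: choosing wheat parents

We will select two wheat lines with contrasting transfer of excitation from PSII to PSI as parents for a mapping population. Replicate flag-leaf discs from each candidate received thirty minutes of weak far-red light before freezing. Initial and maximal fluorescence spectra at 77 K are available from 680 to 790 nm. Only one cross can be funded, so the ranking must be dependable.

Lines will be ranked after allowing for direct PSII emission. Its long tail survives beyond the PSI band, so a ranking from raw far-red ratios could select for relative PSII brightness instead of transfer.

We will first locate each line's lowest R = Fv/Fm between 730 and 780 nm. This wavelength, expected around 750 nm, gives the cleanest PSI reading, with contamination increasing on either side.

Across that interval, least squares will supply a, b and the pure PSI ratio RI in R(λ) = RI + (R690 − RI)·γ(λ), where the PSII share is γ(λ) = (a + bλ)/Fm(λ). We will reject fits that miss the trough, put RI above any observed R, or place γ outside zero to R/R690.

The selection trait will be S = (R/R690 − γ)/(1 − γ) at the minimum. As γ is a model estimate, we will refit with a slightly curved tail and tabulate S for γ from 0 to 0.20. The cross will go ahead only if the parents remain distinct when their shares are allowed to differ plausibly.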